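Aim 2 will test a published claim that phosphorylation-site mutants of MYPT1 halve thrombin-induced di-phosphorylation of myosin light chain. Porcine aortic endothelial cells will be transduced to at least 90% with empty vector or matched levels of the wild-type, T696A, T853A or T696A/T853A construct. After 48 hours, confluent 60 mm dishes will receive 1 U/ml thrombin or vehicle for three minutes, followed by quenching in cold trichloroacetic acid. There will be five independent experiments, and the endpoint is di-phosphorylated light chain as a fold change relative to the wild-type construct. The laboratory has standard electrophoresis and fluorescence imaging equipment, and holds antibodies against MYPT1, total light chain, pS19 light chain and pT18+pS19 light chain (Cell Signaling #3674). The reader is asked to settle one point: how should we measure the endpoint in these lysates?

The obvious method is an ordinary SDS gel blotted with the pT18+pS19 antibody and normalised to total light chain. Would I gain by separating the phosphorylated forms on a Phos-tag or urea-glycerol gel? That would give the fraction carrying two phosphates, but the endpoint is a fold change against wild type, so the antibody's unknown signal per molecule cancels within a blot. I would be optimising a separation to obtain a number I don't need.

Could mono-phosphorylated light chain mask a halving? Cross-reaction would matter most if the doubly phosphorylated form were scarce, as it may be with vehicle. Three minutes of 1 U/ml thrombin should make it plentiful, though, and the antibody is directed at the double modification. Using stimulated wild type as the denominator also avoids dividing by a faint basal band. The pS19 antibody cannot substitute, since it does not establish phosphorylation at T18.

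Loading matters more. With too little lysate, a halved band sinks into background, and with too much, membrane binding and detection saturate and shrink the difference. A confluent 60 mm dish should supply several lanes of this abundant protein, so overloading is the nearer risk, and it is cheap to exclude.

The samples themselves give me no reason to change method. Cold acid stops both kinases and phosphatases, construct levels are matched, and 10% untransduced cells responding like wild type would only move a true 0.50 to 0.55. Normalising to total light chain handles uneven pellet recovery.

I am confident in standard SDS-PAGE and quantitative fluorescent immunoblotting with #3674. I would divide its signal by total light chain, read in a second colour if the host species differ and otherwise on a parallel blot, then express that ratio relative to thrombin-treated wild type on the same membrane for each experiment. Beforehand, I would run one dilution series of stimulated lysate to choose a load at which both signals are linear.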